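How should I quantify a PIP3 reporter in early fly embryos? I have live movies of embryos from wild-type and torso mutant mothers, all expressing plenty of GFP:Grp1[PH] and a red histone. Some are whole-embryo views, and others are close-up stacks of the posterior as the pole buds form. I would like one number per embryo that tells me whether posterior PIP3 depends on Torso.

**Best answer:** Use the close-ups, and measure each bud's membrane against its own cytoplasm at cycle 10 metaphase. At high expression, this reporter can stay bright at the poles without Torso and even spread, so dividing pole by trunk could hide or reverse a decrease. It may bind other lipids when PIP3 is scarce, though that is untested.

Segment buds and nuclei in 3D. Cytoplasm is the eroded bud minus the nucleus. Membrane is the dilated bud minus the eroded bud, keeping pixels above 105% of mean perinuclear cytoplasm. Divide the raw membrane mean by the raw cytoplasm mean, then average the buds in each embryo.

Align the movies on metaphase and plot the preceding 300 seconds too. Commit beforehand to a Mann–Whitney test on embryos at metaphase. Germ cell-less already degrades Torso in normal buds, so the genotypes can look alike a couple of minutes earlier.

The evidence is thin, so check that gcl mutants read high, that a general membrane marker shows no matching change, and that your result survives other thresholds.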